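Between two simulated points, a fitted free energy curve may swerve for no physical reason. This happens when its noise allowance is pinned to sampling error. With no other outlet for model mismatch, the fit sacrifices smoothness.

Crystallographic refinement is similarly obliging. Told that an enzyme's manganese ion is zinc, it hides the surplus electrons by making the site partly empty or unusually mobile. Both procedures bend an adjustable quantity around a mistaken fixed one.

**Worked case.**

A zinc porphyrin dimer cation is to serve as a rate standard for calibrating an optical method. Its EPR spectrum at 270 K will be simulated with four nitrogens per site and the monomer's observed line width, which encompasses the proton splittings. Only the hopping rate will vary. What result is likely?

With everything else pinned, the rate must carry any modelling error, just as smoothness and occupancy do. The mistaken input is the width, whose proton contribution shrinks during hopping. The expected result is a poor fit or, theoretically, too high a rate, which would spoil the calibration.

Agreement with halved nitrogen couplings and unchanged widths would certify neither negligible protons nor fast-limit exchange, since that shrinkage probably offsets exchange broadening. Determine the hidden couplings by frozen-solution ENDOR and include the largest as exchanging nuclei. Using the same model with exchange switched off, refit the monomer's residual width at 270 K. Hold that value while fitting the dimer's rate.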